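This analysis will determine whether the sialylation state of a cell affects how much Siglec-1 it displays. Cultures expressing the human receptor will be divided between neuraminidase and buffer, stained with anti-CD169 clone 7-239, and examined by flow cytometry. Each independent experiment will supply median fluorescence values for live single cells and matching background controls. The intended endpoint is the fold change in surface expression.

The treatment removes the very sialic acids that can mask Siglec-1 from the chosen antibody. Despite nanomolar binding, 7-239 undercounts receptor on sialylated cells, so its fold change would confuse exposure with expression.

The abundance endpoint will therefore use clone 7D2, which is also ligand-blocking but much less sensitive to masking. Each clone will be titrated in both conditions and used in its own tube. Reduced MAL-II staining will be required as evidence of digestion.

For each clone, R will be the background-subtracted median after neuraminidase divided by the corresponding buffer value. R(7-239)/R(7D2) will be reported as an uncalibrated unmasking index. An index consistently above one with little movement in 7D2 will be interpreted as improved access to a similar quantity of receptor. Increased GM3 liposome binding that is prevented by Siglec-1 blockade will support that reading.

Substantial increases with both clones will trigger surface biotinylation and immunoblotting. Because 7D2 is an approximate reference supported by narrow evidence, no effect size will be assumed, and weakly masked cells may show no shift.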